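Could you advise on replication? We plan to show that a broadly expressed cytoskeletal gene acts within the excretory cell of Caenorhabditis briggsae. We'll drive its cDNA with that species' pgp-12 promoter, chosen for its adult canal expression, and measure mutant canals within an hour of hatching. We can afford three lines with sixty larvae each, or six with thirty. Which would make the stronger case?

Before dividing up the animals, notice that every line relies on the same label for cell identity, chosen at one age and used at another. Labels often have additional owners in settings nobody surveyed. In the mouse abdominal cavity, for instance, the "macrophage marker" CD115 also marks apparent dendritic cells, and counting more mice merely repeats the overcount.

Your canals begin growing in the embryo. If other cells use your promoter then, they might supply the rescue, and six lines would agree on an autonomy that isn't there.

In C. elegans, both pgp-12 and glt-3 reporters are expressed in other embryonic tissues despite their excretory reputations. For C. briggsae that is only a suspicion, so first image whole embryos carrying a reporter for your exact fragment, at matching copy number, through to hatching. If it's clean, proceed, favouring six lines if expression varies between them. If it isn't, make three and spend the savings on a cleaner driver. The C. elegans T28H11.8 promoter is a candidate, but needs the same imaging in your species. Until a verified driver rescues, write only "consistent with action in the excretory cell".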